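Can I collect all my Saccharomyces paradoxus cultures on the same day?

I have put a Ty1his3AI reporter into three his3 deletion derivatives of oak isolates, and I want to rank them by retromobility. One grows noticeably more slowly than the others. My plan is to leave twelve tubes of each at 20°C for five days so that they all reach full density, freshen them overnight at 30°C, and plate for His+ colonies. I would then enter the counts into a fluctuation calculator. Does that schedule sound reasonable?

Best answer: Plate each isolate in mid-exponential phase, after the same number of doublings, and drop the overnight step.

Your schedule assumes that His+ cells keep their share of the population. In S. cerevisiae, apparent rates can be roughly sixfold lower by early stationary phase. Regrowth at 30°C suppresses new events, but the existing His+ fraction falls as the cells double. Your isolates could lose different amounts, which would scramble the ranking.

1. Run pilot growth curves at 20°C. Choose a density at which all three are clearly exponential, perhaps 10⁷ cells/mL.
2. Grow starters at 30°C, then inoculate independent cultures at about 5,000 cells/mL and move them to 20°C.
3. Calculate doublings as g = log2(final viable density / initial viable density), which is about eleven here. Schedule each isolate using time = lag + g × doubling time.
4. Harvest by measured density and plate immediately on histidine-free and rich media. If colonies are scarce, use larger cultures next time and keep the same harvest density.
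5. Divide His+ counts by viable counts, correcting for dilution, to get frequencies. Report the calculator's estimates as apparent rates, with phase and doublings, because it assumes equal fitness.
6. Confirm that doublings were similar, and repeat the ranking at a second density.
7. Regrow spare samples at 30°C, measuring frequency before (f0) and after (f1). Compare retention per doubling, w = (f1/f0)^(1/g), taking g from colony-forming units across that regrowth. Unequal retention can look like unequal mobility.

A fitness cost of Ty1 activity probably explains the loss, but that is unproven. Its size in S. paradoxus may also differ, which is why the last two steps are worth doing.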